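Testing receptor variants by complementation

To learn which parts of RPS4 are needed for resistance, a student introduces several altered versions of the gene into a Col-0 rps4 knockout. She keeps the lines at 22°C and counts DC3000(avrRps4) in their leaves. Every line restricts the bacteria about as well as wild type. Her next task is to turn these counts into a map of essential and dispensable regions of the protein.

A rescue is informative only when the untransformed parent is susceptible. At 22°C, this knockout can be as resistant as wild type, in part through compensation by SNC1, a gene particular to Columbia. Even a dead construct would then appear to work. At 24°C, the backup gives way while RPS4 remains effective.

The student should therefore regrow and inoculate her lines at 24°C, measured at the rosettes, with steady light and humidity. Wild type and the untransformed knockout belong in every run. Because the temperature effect has not appeared consistently across laboratories, she must first confirm that these controls separate. Much more heat is counterproductive, since wild type also succumbs at 28°C.

Each line receives both effector-carrying and empty-vector bacteria, and is scored as follows:

Protection = mean log10 CFU(empty vector) − mean log10 CFU(avrRps4).

A variant's activity is its protection above that of the knockout. A region can be mapped as dispensable only if the variant lacking it restores protection under conditions where the parent has lost it.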